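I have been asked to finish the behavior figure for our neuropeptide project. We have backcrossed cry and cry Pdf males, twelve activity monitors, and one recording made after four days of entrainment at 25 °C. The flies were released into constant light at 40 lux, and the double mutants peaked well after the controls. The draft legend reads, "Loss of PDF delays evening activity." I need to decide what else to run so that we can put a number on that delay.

More flies at 40 lux would sharpen the number without telling me whether "delays" is the right word. Flies lacking CRY still see, and when PDF is also missing, their phase depends on brightness. A lag of several hours in dim light can become a lead of several hours in bright light. The cry controls barely move, so they would give me no warning.

I will therefore run about 30 flies per genotype at each of 30, 300 and 1,000 lux, measured at the tubes, with identical entrainment and temperature. I will note the lamp type and irradiance too, since lux transfers poorly between spectra.

I will record nine days but take each fly's phase from the peak of a cosine fitted to day two. Double-mutant rhythms fade after four or five cycles, which would spoil a long regression. I also need rhythmicity and period for every condition. Over half of the double mutants may score arrhythmic across days three to nine, and their periods run about two hours short, so even day two includes drift.

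At each intensity, I will subtract the control circular mean from the mutant circular mean and wrap it as ((difference + 12) mod 24) − 12. Bootstrapping flies within each group will test whether that difference changes with brightness. A jump near twelve hours has an ambiguous direction and would call for intermediate intensities. Then I will repeat the series, because runs can disagree by two or three hours.

The legend stays only if the difference is positive throughout. For now, it should say that activity peaked later at 40 lux and that brighter light may remove or reverse this. Any claim about the clock itself would require PER amplitude and localization in the fifth small ventral lateral neuron and CRY-positive dorsal lateral neurons.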